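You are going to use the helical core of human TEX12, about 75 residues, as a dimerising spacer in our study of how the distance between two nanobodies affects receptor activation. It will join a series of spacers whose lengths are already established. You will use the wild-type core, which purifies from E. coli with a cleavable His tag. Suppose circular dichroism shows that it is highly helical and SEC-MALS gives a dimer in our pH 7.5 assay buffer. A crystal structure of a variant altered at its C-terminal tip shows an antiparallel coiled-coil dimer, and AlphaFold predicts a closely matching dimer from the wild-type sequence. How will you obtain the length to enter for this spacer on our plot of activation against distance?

A continuous helix rises about 0.15 nm per residue, so 75 residues would span roughly 11 nm. In an antiparallel dimer, nanobodies attached to the same terminus of each chain would sit at opposite ends. It is tempting to measure that distance from the crystal structure and move on.

First ask whether the evidence describes your molecule. The tag can be removed, and the dimer was measured in your assay buffer, so neither tag nor pH troubles me much. The crystal, however, contains a variant altered at its C-terminal tip, and you are using the wild type. A terminal change is often harmless, but in a small helical protein a few residues can decide how the helices pack. The alteration might have favoured the form that crystallised.

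Do the solution measurements close that gap? Circular dichroism reports helicity and MALS reports mass. Two long helices forming a rod would satisfy both, but so would two chains folded back into a compact four-helix bundle, about half as long. That difference could move this spacer past its neighbours on your plot.

AlphaFold seems to break the tie, but it often returns much the same fold for sequences differing by a few residues, and it may have encountered related structures in training or as templates. Its agreement is therefore weak evidence that the tip makes no difference. Nothing you have yet measures the length of the wild-type dimer, and length is your independent variable.

I would obtain it by SEC-SAXS on the cleaved wild-type core in assay buffer, entering the maximum dimension from the pair-distance distribution, with its uncertainty, as the spacer length. My one check would be to fit the crystal model to the same scattering curve, since a poor fit would mean its attachment positions cannot be assumed either. I am confident that scattering can distinguish a rod from a compact bundle, but too unsure which you have to enter 11 nm beforehand.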